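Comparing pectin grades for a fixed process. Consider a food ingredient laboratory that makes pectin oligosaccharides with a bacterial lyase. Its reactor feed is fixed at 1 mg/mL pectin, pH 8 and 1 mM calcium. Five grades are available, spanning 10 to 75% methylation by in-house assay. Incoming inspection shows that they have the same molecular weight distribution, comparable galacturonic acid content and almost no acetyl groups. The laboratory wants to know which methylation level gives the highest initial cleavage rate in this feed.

The customary approach is to assay each grade at one concentration and graph rate against methylation. Its weakness is that commercial grades often differ in chain length too, and an enzyme's response to shorter chains can pass for a response to ester content. Here, however, inspection has found the same molecular weight distribution in all five. A property that does not vary cannot produce the ranking, and the customary approach is sound.

Begin by dissolving each grade completely, allowing for the moisture in the powder. Make up the solutions to reproduce the feed, with final concentrations of 1 mg/mL pectin and 1 mM calcium at pH 8. Add the calcium slowly with stirring to avoid local gel formation, and equilibrate at the reactor temperature.

Transfer a portion to a quartz cuvette and record the baseline at 235 nm. Add a fixed dose of lyase, mix, and follow the increase in absorbance as cleavage creates double bonds. Choose a dose that leaves a clearly linear opening stretch with even the fastest grade. Run each grade at least three times, varying the order so that any loss of enzyme activity does not consistently penalize one of them.

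For each run, calculate the net rate as the initial slope minus the baseline slope. Average the runs and, if convenient, express them as relative activity = 100 × mean rate/highest mean rate. Graph these values and their uncertainties against the assayed methylation. The highest point identifies the best grade, unless its neighbors are indistinguishable from it.

State the concentration alongside the conclusion. Methylation often influences Km more than Vmax, so the order might differ in a much more dilute feed. This reactor operates at the concentration tested, and the five-grade comparison is enough to make the choice.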